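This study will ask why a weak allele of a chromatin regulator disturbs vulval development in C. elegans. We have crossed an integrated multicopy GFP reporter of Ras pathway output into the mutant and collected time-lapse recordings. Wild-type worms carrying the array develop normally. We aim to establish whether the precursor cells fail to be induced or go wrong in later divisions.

Before interpreting fluorescence, we will score induction and divisions by Nomarski microscopy in wild-type and mutant worms, each with and without the array, at one temperature. An array that healthy worms tolerate may push a weak mutant into an earlier failure, so normal carriers cannot establish neutrality.

Array-free mutants will define the defect. If the mutation's effect differs in carriers, we will treat the array chromosome as a modifier and assess signaling through endogenous targets in array-free worms. We will trust the recordings only if severity matches and could still have worsened.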